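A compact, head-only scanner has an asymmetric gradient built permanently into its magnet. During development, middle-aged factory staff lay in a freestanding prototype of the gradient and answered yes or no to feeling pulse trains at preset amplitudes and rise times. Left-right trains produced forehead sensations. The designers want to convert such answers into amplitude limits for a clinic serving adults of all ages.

Each yes means that amplitude G exceeded that person's threshold, which is approximately linear in zero-to-peak rise time τ. Age alters sensitivity, and axial position alters the field reaching the face, so let both shift the line's intercept and slope. With these covariates mean-centered as φₖ, logistic scatter between people gives

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ.

Half respond when the logit is zero, so

G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

Copying prototype thresholds assumes that the sum stays unchanged in the clinic. That can be nearly true for two axes yet badly wrong for left-right, where age matters most and each footward centimeter may add around 20 mT/m. This figure comes from one coil and needs local measurement.

Consequently, collect left-right responses in the finished scanner from 20–30 people spanning clinic ages. Use its RF coil, image the glabella's offset, and test at the deepest insertion and 2 and 4 cm footward. Fit everyone, including nonresponders, and set limits below G50 for young adults fully inserted.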